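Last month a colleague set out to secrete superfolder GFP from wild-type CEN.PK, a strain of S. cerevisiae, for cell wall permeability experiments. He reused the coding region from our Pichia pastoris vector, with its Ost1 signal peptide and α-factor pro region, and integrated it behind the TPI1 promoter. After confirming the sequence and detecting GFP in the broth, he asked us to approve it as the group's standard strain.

Detecting GFP does not show that the leader suits this host. Before approval, he should delete the pro region, Kex2 site and spacer, leaving a cleavable Ost1 signal directly ahead of GFP.

The borrowed design succeeds in Pichia, where hardly any GFP goes to the vacuole. In S. cerevisiae, Vps10 intercepts GFP at the Golgi, and the hybrid suffers more than the direct fusion. Its speedier departure from the endoplasmic reticulum does not compensate. Nor does he need the pro region's main benefit, assistance with posttranslational import, since Ost1 acts cotranslationally. He may be getting only about a third of what Ost1 alone would give, although that estimate is indirect and results elsewhere vary.

To find out, he should grow single-copy strains carrying each Ost1 design and the full α-factor leader together, then immunoblot broth and cells. We should adopt whichever releases the most correctly processed protein.

The strain record should add that the winner applies only to this GFP. Even another fluorescent cargo needs its own comparison of amount and cleavage with all three leaders.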